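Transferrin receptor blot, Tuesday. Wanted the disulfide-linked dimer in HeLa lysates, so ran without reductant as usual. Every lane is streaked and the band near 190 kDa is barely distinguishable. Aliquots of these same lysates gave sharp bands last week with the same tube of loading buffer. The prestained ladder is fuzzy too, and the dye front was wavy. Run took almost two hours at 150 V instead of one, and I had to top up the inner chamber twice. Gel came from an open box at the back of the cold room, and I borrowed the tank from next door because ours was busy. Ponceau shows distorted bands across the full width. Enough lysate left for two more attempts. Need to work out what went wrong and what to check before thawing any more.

Most likely the borrowed tank's inner chamber was leaking, possibly with an old gel adding to it. Two top-ups point to a leak, and a falling buffer level would explain the slow run and wavy front. The fuzzy ladder and last week's sharp bands largely clear the lysates and loading buffer. The front was already distorted before transfer, so no reason to change the blotting.

Before thawing anything:

1. Check the seal. Assemble the borrowed tank with a cassette and dam, fill only the inner chamber, and leave for 10 to 15 minutes. If the level drops, look for a worn or reversed gasket, a misplaced dam or a cassette that doesn't fit this model. Use our own tank for the repeat, after the same test.

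2. Check the gel box for expiry, torn pouches, drying or signs of freezing. Old gels can give fuzzy, distorted bands even in a good tank. Take an in-date, sealed one, remove the bottom tape and rinse the wells.

3. Make fresh 1× running buffer matched to the gel, since the wrong buffer can also slow and smear a run. That means MOPS or MES for Bis-Tris, and Tris-glycine-SDS for Tris-glycine. The stray box may not be our usual chemistry.

4. Do a trial with ladder and any expendable lysate, using our tank, the new gel and fresh buffer. At 150 V, I want a steady buffer level, a straight front and sharp bands in about an hour. Note the starting current for comparison. If it's still slow, check the electrodes and whether a current limit is holding the supply below 150 V, then swap supplies.

Once the trial is clean, thaw enough for one attempt and prepare it exactly as last week, without reductant. Check the level and front after ten minutes, and Ponceau before adding antibody. If the ladder is sharp but the samples still streak, spin the last aliquot at 16,000 g for 10 minutes and load half as much. Seed more HeLa now as insurance.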